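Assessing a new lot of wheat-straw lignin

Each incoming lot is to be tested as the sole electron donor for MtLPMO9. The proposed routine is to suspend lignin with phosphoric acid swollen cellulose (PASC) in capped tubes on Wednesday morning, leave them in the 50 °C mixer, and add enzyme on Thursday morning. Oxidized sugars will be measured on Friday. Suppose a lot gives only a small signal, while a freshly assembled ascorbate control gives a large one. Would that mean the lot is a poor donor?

The detail that matters is the day that lignin and PASC spend warm together without enzyme. With these materials, that hold lowers oxidized sugar yield even though nothing leaves the tube, so a sound lot could look poor. The effect is not consistent between labs, and the steps below check it on your bench.

1. Set up three reactions by adding unsoaked lignin and MtLPMO9 to PASC together. This is the most important step, because it measures the lot without the loss from a hold. Start with 10 mg/mL lignin, 2% w/v PASC and 25 mg enzyme per gram of PASC.
2. Run three more with the same amounts on the proposed routine. Begin their hold a day earlier, so that all six receive the same enzyme stock in one session.
3. Keep all the liquid in the held tubes. Soluble compounds from this lignin supply electrons, and removing them would introduce a second difference.
4. Include no-enzyme blanks for both schedules, so that each has its own background correction.
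5. Run a fresh control with 1 mM ascorbate to show that the enzyme is active. On PASC, expect isolated lignin to give less than this control even without a hold. That gap alone is no reason to reject a lot.
6. Incubate every reaction for 24 hours from enzyme addition, at 50 °C and 1100 rpm. Equal time with enzyme makes the yields comparable.
7. Measure oxidized sugars and subtract the matching blanks. If the held tubes fall below the others by more than the replicate scatter, the routine is costing yield.
8. Grade the lot from the tubes that received lignin and enzyme together, against other lots assayed that way. Adopt the Wednesday setup only if your comparison shows that it gives as much product or more.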